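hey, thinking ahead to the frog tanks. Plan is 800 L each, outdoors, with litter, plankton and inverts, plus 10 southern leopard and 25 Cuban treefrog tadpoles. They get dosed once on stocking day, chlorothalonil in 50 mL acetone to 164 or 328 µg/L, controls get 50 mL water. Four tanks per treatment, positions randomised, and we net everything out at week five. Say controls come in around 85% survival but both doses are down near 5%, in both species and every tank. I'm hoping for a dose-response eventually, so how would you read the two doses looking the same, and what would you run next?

My first thought is the acetone, since only dosed tanks get it, and an identical volume could explain identical mortality. But 50 mL in 800 L is about 50 mg/L, roughly a hundredfold or more below acutely lethal levels. It also feeds microbes, with a theoretical oxygen demand near 110 mg/L, so an oxygen dip is plausible. Still, that demand is spread over days to weeks while acetone evaporates and the tanks reaerate, and both species can gulp air once their lungs develop. I can't see it plausibly killing nearly everything.

Litter and tank walls will take up some chlorothalonil, but I wouldn't expect that to equalise the doses, and both are below its water solubility of roughly 800 µg/L.

So I'd read this as chlorothalonil causing near-maximal mortality already at 164 µg/L, leaving no room for 328 to look worse. The informative part of the curve lies lower. Next I'd run about 5, 10, 20, 41, 82 and 164 µg/L with equal acetone throughout, plus acetone-only and water controls. I'd measure starting concentrations and dawn oxygen, and count survivors in the first few days, since week-five totals can't separate rapid poisoning from later food-web effects.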